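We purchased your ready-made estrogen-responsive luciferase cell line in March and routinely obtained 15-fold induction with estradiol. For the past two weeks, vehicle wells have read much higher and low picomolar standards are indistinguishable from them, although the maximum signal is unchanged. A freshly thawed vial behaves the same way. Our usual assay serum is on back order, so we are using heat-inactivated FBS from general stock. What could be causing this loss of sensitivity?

The replacement serum is the most likely cause. These assays normally use charcoal-stripped FBS, and heat inactivation does not remove estrogens. Ordinary FBS therefore activates the reporter in vehicle wells and masks low standards without changing the maximum.

Switch to charcoal-dextran-stripped FBS from any available supplier. Wash the cells and keep them in phenol red-free medium with 5% stripped serum for two to three days before dosing. If none is available, you can strip your own with dextran-coated charcoal.

To confirm, compare vehicle wells in both sera with and without 100 nM fulvestrant, which should suppress estrogen-driven background. If that background persists in stripped serum, replace the medium and vehicle in case of estradiol contamination. Samples tested during these two weeks should be rerun.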